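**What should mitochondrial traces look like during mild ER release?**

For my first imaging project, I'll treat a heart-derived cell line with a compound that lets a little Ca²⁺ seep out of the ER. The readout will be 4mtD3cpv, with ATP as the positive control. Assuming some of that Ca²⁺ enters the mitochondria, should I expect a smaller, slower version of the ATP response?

**Best answer:** You might see nothing, even with an excellent ATP response. In one cardiac line, a resiniferatoxin leak can leave 4mtD3cpv flat while raising the mito-R-GECO1 signal. Your system could behave similarly, so compare both on sister coverslips.

Greater sensitivity probably explains the extra signal, but R-GECO1 is also pH-sensitive and has no ratiometric correction. Add a matrix pH control and an equally long vehicle recording for drift. Keep 4mtD3cpv for resting levels and big peaks, and check any flat leak trace with mito-R-GECO1 before believing it.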